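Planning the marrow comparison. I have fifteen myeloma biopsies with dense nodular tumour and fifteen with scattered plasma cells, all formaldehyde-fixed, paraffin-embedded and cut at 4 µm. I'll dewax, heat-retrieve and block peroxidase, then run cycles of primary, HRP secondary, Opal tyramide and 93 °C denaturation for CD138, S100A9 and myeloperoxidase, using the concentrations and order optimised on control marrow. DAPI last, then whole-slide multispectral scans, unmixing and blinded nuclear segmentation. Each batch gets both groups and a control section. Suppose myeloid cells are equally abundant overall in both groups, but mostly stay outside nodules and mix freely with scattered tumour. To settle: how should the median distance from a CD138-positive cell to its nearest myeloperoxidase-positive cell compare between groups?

I start with the geometry, since this measurement gives every CD138-positive cell one vote. In a nodular biopsy, most of those cells sit inside tumour masses, so their nearest myeloperoxidase-positive neighbour is either at the nodule edge or one of the few that got in. A scattered plasma cell will usually have one within a cell or two. Equal overall abundance doesn't even this out, because the myeloid cells are concentrated away from most of the nodular tumour.

I do wonder whether heavy CD138 staining could hide myeloid cells inside nodules and exaggerate their exclusion. Deposited tyramide survives heating and can shield nearby epitopes or use up local tyrosines. But that mainly affects targets in the same compartment of the same cell. CD138 is on plasma cell membranes, whereas myeloperoxidase fills the granules of different cells, whose cytoplasm is exposed by sectioning. To create a false gap, masking would have to erase most of these bright cells across their whole profiles, which is unlikely. S100A9 does share cells with myeloperoxidase, but interference there should affect both groups, and the order and concentrations have been optimised on marrow containing such cells.

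I also consider nuclear segmentation in crowded tissue, where CD138 signal can be assigned to an adjacent myeloid cell and produce spuriously short distances. That should mostly involve cells at tumour–myeloid contacts, which are a minority in a large nodule, so it would barely shift the median.

I therefore expect the median distance to be clearly larger in the nodular group. As rough estimates, I'd anticipate 10–20 µm between cell centres for scattered tumour, and several tens to over a hundred micrometres for nodular tumour, depending on nodule size and how complete the exclusion is. I'd calculate one median per biopsy and compare the two sets of fifteen.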